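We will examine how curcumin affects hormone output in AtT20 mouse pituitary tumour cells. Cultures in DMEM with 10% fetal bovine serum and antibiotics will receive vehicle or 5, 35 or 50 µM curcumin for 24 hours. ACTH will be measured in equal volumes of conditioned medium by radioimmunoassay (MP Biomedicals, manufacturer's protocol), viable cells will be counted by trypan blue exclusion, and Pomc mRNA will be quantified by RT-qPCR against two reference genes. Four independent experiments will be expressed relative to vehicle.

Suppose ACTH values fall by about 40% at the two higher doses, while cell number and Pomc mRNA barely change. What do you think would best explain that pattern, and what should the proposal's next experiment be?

Stable viable counts argue against cell loss, and stable Pomc mRNA argues against reduced transcription. Curcumin will carry over into the assay, and its colour and fluorescence can disturb optical readings, but this radioimmunoassay counts gamma emission from iodine-125. It would have to alter antibody binding or precipitation, which is unlikely when it is largely bound to serum albumin and further diluted in the assay. Moreover, impaired tracer binding in a competitive assay would read as more ACTH.

The fall is therefore best explained by reduced ACTH output at a step after transcription, most plausibly release, although slower POMC translation or processing would also fit. Similar effects at 35 and 50 µM suggest a plateau.

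The next experiment should measure ACTH in both cell lysates and medium after the same treatments, with an immunoblot for POMC and its products. Preserved or increased cellular ACTH would indicate inhibited release, precursor accumulation with less mature ACTH would indicate impaired processing, and loss of both would suggest reduced synthesis or increased degradation.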